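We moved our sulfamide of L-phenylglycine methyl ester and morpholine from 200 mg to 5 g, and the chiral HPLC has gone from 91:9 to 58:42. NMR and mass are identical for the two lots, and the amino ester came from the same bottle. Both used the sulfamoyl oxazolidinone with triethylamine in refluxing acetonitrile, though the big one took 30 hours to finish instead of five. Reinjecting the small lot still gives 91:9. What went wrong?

It has almost certainly racemised during the longer reflux. Phenylglycine esters are very sensitive to hot triethylamine, and your small lot was already compromised. To confirm, reflux a little of that lot with triethylamine in acetonitrile overnight and watch the ratio fall.

I'd remake it with morpholine-4-sulfonyl chloride in dichloromethane, starting at 0 °C and warming only to room temperature. Use N-methylmorpholine, about 2.1 equivalents if you have the hydrochloride. Coupling may be slow, so keep it concentrated and follow both conversion and ee on 200 mg first. Check the amino ester's ee too.

If you must keep the oxazolidinone, use freshly freed amino ester without excess base and stop early, accepting a lower yield. Recrystallisation is unlikely to rescue 58:42.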